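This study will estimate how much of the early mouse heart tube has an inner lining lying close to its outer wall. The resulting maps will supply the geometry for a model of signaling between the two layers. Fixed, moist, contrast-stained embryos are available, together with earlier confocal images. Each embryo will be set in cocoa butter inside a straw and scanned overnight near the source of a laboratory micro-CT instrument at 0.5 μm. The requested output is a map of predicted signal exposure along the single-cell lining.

Before scanning, we will surround each straw with several layers of reflective Mylar. Radiant heat could otherwise blur or displace the lining, corrupting the distances that drive the model. Neither equilibration nor projection registration corrects such deformation. Because evidence for shielding is thin, a spare embryo will be imaged shielded and then bare.

We will extract both layers by intensity, since cocoa butter appears homogeneous at this scale despite its crystallinity. Only sharp, continuous layers will enter the model, after we check their spacing against the confocal images for preparation shrinkage.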